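In HIV BG505 pseudovirus assays, the 289-glycan knock-in (P291S) abolishes neutralization by some antibodies that bind outside the 241/289 glycan hole. At least one antibody lineage from a trimer-immunized guinea pig binds the neighboring C3/V4 region and fails against P291S, yet neutralizes the 241 knock-in (S241N) about as well as the parent virus. Reading P291S loss as proof of hole specificity would assign such antibodies to the wrong epitope.

**Why does P291S stop these antibodies?**

Obstruction by the added glycan is possible but unproven. Losing the proline could instead remove a contact or change local folding. The advice is the same either way.

**What should I run by default?**

Test S241N, P291S and the 465 knock-in (T465N) separately, beside the parent and mutants at 339, 363, 392, 357–360 and 396. Removing any of the glycans at 339, 363 or 392, or altering 357–360 or 396, abolishes neutralization by this C3/V4 lineage. Hole antibodies tolerate most such changes. Run duplicates with VRC01 as a control, and check any mutant that markedly shifts its potency. Count plasma titers below half the parent's as losses. This is a starting recipe whose accuracy is unproven.

**What if my sample is scarce?**

Titrate a P291S-sensitive sample against just the parent, the three knock-ins, N339A and the 357–360 mutant (TIIR to KTII). If activity falls against S241N and survives both N339A and the 357–360 change, the pattern supports the hole. Confirm the footprint, for example by negative-stain electron microscopy, because the 241 knock-in also blocks some fusion-peptide antibodies. With any other pattern, withhold the hole assignment.

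**How do I tell C3-region responses apart?**

Loss at 357–360 or 396 alone means only "C3-region". These changes also impair C3/465 antibodies, which dominate neutralization in BG505-immunized macaques and about a quarter of rabbits. Dependence on glycans 339/392 supports guinea pig-type C3/V4. Among C3-region responses, T465N loss with the 241 and 289 knock-ins largely tolerated supports C3/465, although T465N's power to separate these sites is unproven. T465N alone is not diagnostic, because it also impairs some macaque V1 and gp120/gp41 interface antibodies.

**Does this apply to plasma and other species?**

Some guinea pig plasmas also lose activity against P291S, N339A and the 357–360 mutant, but not all of them depend on 392 or 396. Some fail against S241N too, and should be reported as possibly mixed. Some mouse C3/V4/V5 antibodies depend little on glycans 339/392, so tolerating their removal does not exclude this region. Whether P291S misleads in other species or strains is unproven, so allow for it.

Assign an epitope only from the whole pattern. If P291S is the only loss, report "P291S-sensitive, epitope unresolved".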